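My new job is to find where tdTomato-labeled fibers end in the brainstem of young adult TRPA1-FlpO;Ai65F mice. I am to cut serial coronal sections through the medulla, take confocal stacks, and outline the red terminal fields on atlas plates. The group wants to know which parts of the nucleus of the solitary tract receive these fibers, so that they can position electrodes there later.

Is there anything about Ai65F that would mislead me here? It does make tdTomato without Flp in many vessels of the gut, bladder and trachea, going by images that agree well but haven't been scored. If I were following these fibers out into the esophageal wall, I would need matched reporter-only tissue before assigning red structures to the driver.

But every section I will cut is medulla, and the central nervous system is essentially free of that vascular signal. It won't be mixed into my terminal fields.

The cross can also leave target cells dark, notably in dorsal root ganglia when the driver is heterozygous. That would matter if I had to declare that an empty region receives no TRPA1 input. I am only being asked where the visible fibers go, and the electrodes will be aimed at those.

The ordinary procedure fits, then. I'll section the medulla, keep the confocal settings constant, register the stacks to the atlas and draw the terminal fields as I see them.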